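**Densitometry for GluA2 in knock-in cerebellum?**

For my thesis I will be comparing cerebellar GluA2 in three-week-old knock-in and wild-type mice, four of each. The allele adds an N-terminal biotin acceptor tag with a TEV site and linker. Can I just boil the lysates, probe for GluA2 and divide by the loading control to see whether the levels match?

**Best answer:** Don't boil them yet. That tag turns GluA2 into a faint, smeary doublet, so you could report a loss that isn't there. Exactly how it does so is an open question, but snipping it off gives one band as strong as wild type. Divide each SDS-free lysate, from both genotypes, between TEV and vehicle. Digest, then denature and blot together, using an antibody that binds outside the tag. Once you have confirmed full cleavage, take your thesis number from the loading-normalized TEV lanes.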